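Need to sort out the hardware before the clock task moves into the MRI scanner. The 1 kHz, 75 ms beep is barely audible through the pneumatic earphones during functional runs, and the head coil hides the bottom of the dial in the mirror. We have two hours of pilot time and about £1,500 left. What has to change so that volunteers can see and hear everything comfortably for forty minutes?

Change the beep and move the dial before buying anything. Echo-planar noise often peaks near 1 kHz, so your tone is probably being masked.

1. Before the pilot, check the spectrum of a recording of your sequence. Prepare tones away from its peaks, plus a broadband burst, keeping 75 ms with 5 ms ramps. Stay below about 3 kHz, since tubing loses high frequencies.
2. Fit fresh foam tips, check for kinks, and add padding or slim MR-safe earmuffs.
3. Spend 20 minutes adjusting the mirror and raising and shrinking the dial to about 3 to 4 degrees. Check with large and small heads, and have MR-safe glasses available.
4. Spend 40 minutes comparing sounds with the real sequence running. Aim for 15 to 20 dB above masked threshold, within your site's limits, and near-perfect detection.
5. Use the last hour for setup and a full forty-minute run, checking comfort and judgment variability.

Measure sound and display delays too, as tubing adds about 3 ms per metre, and collect baselines in the scanner with the same sound.

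Allow about £300 for tips and padding and hold the rest, since better MR earphones usually exceed your budget. If the sound stays faint, borrow a set or use sparse acquisition, with gaps long enough for self-paced presses.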